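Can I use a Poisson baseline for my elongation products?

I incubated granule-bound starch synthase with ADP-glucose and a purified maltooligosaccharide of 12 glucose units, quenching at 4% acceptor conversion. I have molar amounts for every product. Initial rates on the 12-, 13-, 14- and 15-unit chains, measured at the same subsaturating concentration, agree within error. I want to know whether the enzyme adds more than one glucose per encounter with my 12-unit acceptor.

Most people would start with a Poisson comparison, and here that is right. It misleads when products react faster than the acceptor, as happens between seven and eight units with the barley enzyme. Your rates are equal across the acceptor and its first three products, which covers essentially everything formed this early.

At conversion x, independent additions extend about x/2 of the products again, so expect 2%. Divide the moles of products with 14 or more units by total product. An excess over 2%, clearly beyond measurement error, supports processivity on this acceptor.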